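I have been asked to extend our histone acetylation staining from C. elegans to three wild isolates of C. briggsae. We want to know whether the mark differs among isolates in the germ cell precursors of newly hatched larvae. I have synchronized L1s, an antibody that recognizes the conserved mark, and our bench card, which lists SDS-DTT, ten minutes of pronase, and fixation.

The brightness of a stained nucleus comes from two things: how much target it holds and how much antibody gets to it. Access depends on the digest, and even within C. elegans, strains with no reported cuticle defect open at very different rates. Some need 7 minutes, some need 15–30, and the odd one resists 30. If these isolates vary too, our ten minutes could create what looks like natural variation in acetylation.

I will therefore let each tube set its own time. Every few minutes I will put 1–2 µL under the dissecting microscope. Once fragments and dustlike single cells start to increase, I will add 900 µL of L-15 with fetal bovine serum to the 100 µL digest and note the time. Waiting longer risks separating the germ cells from their neighbors.

Those timings come from one laboratory's experience with C. elegans and may not transfer, so each isolate needs a pilot, including a check that somatic nuclei stain. Larvae that stay intact and unstained tell me nothing about acetylation.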